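It seems safe to assume that a signal which vanishes when an antibody is left out marks that antibody's target. However, mast cells in marrow cultures bind antibodies nonspecifically, probably through their granules, and are mistaken for other lineages. Cytometrists therefore substitute a matched antibody that recognises nothing relevant. In general, omitting a reagent removes its incidental effects along with its intended one.

**Worked case**

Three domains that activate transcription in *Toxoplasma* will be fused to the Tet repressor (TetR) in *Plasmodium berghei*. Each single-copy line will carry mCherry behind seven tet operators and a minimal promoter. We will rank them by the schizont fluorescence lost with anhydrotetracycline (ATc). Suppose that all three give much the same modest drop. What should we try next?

The ranking sets each complete protein against an empty site. Whatever the proteins have in common will then appear in every score, even if their distinctive parts do nothing.

ATc is the omitted-antibody tube, and TetR is the part of the antibody unrelated to recognition. Similar drops could lead us to accept three modest activators when we have none. The match fails at the remedy, however. A scrambled domain resembles an irrelevant antibody, but scrambles can remain active.

Remove the domain altogether. TetR itself can drive expression in *P. berghei*, and success in *Toxoplasma* does not show that a domain adds anything. Integrate one copy of TetR alone with the same locus, promoters and reporter, and verify comparable protein levels. Using untreated means, calculate (fusion − wild type)/(TetR-only − wild type) across independent experiments. For domains indistinguishable from one, report no detectable contribution and move to new candidates.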